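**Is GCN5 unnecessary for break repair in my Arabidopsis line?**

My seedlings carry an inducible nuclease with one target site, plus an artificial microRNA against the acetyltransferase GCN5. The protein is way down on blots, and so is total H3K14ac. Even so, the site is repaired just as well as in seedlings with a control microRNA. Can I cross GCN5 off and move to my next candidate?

**Best answer:** Keep it for now. Leftover enzyme can be too scarce to maintain acetylation across the genome yet still collect at one break, perhaps late. Do ChIP-qPCR next to the target for GCN5 and H3K14ac in both lines, from before cutting until repair finishes. Use percent input minus IgG, and normalize H3K14ac to H3. Whenever control occupancy is clearly above background, calculate knockdown divided by control. If GCN5 still arrives, especially with rising local acetylation, you can only say that repair was unchanged at the depletion you achieved.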